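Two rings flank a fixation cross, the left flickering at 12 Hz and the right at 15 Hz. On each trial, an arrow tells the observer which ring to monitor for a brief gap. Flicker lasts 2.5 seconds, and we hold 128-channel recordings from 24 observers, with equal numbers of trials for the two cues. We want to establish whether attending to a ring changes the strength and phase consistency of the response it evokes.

Most people would pool the cues, find each ring's strongest electrodes, and compare conditions there. To see what this assumes, write one trial's Fourier coefficient at electrode e as F(e) = S(e) + N(e), where S is locked to the flicker and N has random phase.

If attention multiplies S everywhere by g, the power difference is (g² − 1)|S(e)|², which peaks where the response does. But if attention adds a differently distributed component D(e), taken as in phase for simplicity, the difference is 2|S||D| + |D|². This vanishes wherever D does, however large S is. The response can thus peak contralaterally while the effect lies ipsilaterally. Pooling prevents circularity but cannot repair that mismatch. Its physiological cause is unsettled, and contralateral gain also occurs, so we must search everywhere.

First we estimate the steady response. Removing the initial 0.5 seconds leaves 24 and 30 whole cycles, which we detrend and Fourier transform. Averaging over trials suppresses N, giving evoked power |mean(F)|². Normalising first gives inter-trial coherence, |mean(F/|F|)|. We form attended-minus-unattended maps for every observer, ring and measure.

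Nearby electrodes share signal, so real effects should form patches. We assign about seven neighbours per electrode, connecting across the midline, threshold paired t-values at p < .05, and sum adjacent values of equal sign.

If attention does nothing, each observer's map is equally likely with its sign reversed. We therefore flip whole maps randomly at least 1,000 times and record the largest absolute cluster sum. The 95th percentile is the cutoff for one test, and Bonferroni correction for our four raises it to the 98.75th.

To compare measures, we convert power to amplitude and calculate (attended − unattended)/(attended + unattended) from cluster averages. Defining each observer's cluster from the others avoids inflation.

Finally, we plot both conditions beside their difference, which pure gain predicts will resemble the response. The 12 Hz effect should be narrow in frequency, since spontaneous alpha is stronger ipsilateral to the attended side. Clusters establish neither exact borders nor cortical sources.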